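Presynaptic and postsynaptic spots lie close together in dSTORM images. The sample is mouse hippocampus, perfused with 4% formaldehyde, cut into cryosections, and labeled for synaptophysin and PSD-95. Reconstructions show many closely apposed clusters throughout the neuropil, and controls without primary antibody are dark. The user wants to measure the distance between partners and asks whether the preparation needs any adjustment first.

No adjustment is needed. Formaldehyde can create false pairs when isolated synaptosomes are fixed in suspension, where they are free to meet and stick. That is the situation that calls for the alternative crosslinker EGS. This hippocampus was fixed as intact tissue, with its terminals already in position, and abundant apposition is expected in neuropil.

Keep the formaldehyde protocol. Correct for drift, register the two channels with fiducial beads, select synapses seen from the side using consistent criteria, and measure the separation between cluster centers as usual.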